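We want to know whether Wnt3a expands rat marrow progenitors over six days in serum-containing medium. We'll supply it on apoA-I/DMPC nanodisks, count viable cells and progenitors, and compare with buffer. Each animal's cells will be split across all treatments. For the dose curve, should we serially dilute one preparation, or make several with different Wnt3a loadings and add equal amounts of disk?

Variation between rats is covered by splitting each animal's cells. Dilution, however, changes the delivery material in step with the active ingredient, so either could produce a convincing curve. Gene editors meet this when simply bringing their DNA-nicking enzyme to a reporter gene lowers its protein without any edit, for unknown reasons. Your disks could similarly make Wnt3a look more effective than it is.

Empty disks can increase total and absolute LSK progenitor counts in mouse cultures without detectably stabilizing β-catenin, even though HDL suppresses progenitors in some animal models. For rat cells this is only a suspicion, so choose the second design and include a loading of zero. Keep lipid, apoA-I and feeding constant. Comparing zero loading with buffer should reveal any carrier effect, and dividing each loaded count by the zero-loading count estimates what Wnt3a adds.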